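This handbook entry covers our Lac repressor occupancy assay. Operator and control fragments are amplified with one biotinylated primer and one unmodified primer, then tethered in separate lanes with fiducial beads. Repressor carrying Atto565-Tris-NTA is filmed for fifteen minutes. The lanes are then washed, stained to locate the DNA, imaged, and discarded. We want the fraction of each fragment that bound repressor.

Ordinary colocalization with background subtraction can overcount when a DNA's mapping dye attracts the protein's label, which calls for cutting that dye off beforehand. Here the DNA carries no dye during binding, so proceed normally.

1. Align the stain image to the movie using the beads, because washing can shift the field.
2. Score arrivals within a radius set by measured offsets, to allow for localization error.
3. Correct for arrivals at DNA-free positions, which estimate surface sticking.
4. Compare operator and control fractions, since their difference reflects sequence preference.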